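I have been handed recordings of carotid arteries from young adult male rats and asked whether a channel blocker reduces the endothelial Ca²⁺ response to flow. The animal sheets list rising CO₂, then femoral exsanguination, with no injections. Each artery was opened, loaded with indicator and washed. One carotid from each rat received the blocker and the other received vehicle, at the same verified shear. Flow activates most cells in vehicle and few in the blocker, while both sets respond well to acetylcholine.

Could something other than the blocker be removing the flow response? Some pentobarbital products used for euthanasia can do that, even after washing, while leaving acetylcholine responses intact. These rats were killed with CO₂ and received no barbiturate, so that cause is absent, and their vehicle arteries respond as they should.

I will do the usual paired analysis. I will calculate the percentage of cells responding to each stimulus in each artery, then compare blocker with vehicle, using the rat as the unit. A consistent drop can be read as an effect of the blocker.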